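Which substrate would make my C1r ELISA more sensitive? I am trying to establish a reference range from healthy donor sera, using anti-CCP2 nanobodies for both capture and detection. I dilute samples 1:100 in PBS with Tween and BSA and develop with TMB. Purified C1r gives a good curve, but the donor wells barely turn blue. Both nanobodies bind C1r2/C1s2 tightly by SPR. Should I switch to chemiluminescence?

Try 5 mM EDTA in your sample and standard diluent first (1 mL of 0.5 M stock per 100 mL). Your wells should already contain hundreds of nanograms of C1r per milliliter, but it sits in calcium-dependent C1, which probably blocks your nanobodies. Plain PBS and hundredfold dilution cannot be trusted to release it, and your SPR never included C1q. Chelating the calcium breaks the complex apart. Experience with this fix is limited, so run serum and purified C1r with and without EDTA. If only serum improves, that indicates hidden epitopes.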